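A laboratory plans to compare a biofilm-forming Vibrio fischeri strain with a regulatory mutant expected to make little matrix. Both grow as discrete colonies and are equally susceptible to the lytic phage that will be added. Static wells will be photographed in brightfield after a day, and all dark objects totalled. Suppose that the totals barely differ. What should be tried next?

Unequal killing might seem the explanation, but the strains are equally susceptible.

Notice instead that nothing tests what the counted objects are made of. A category defined by outline collects whatever happens to share that outline. In bird tissue, a blood vessel packed with small parasites can be recorded as one giant encapsulated parasite, because its wall resembles a capsule.

A mass of cells could likewise pass for a matrix-built colony. Under lytic phage, matrix-deficient Vibrio cholerae forms large aggregates that wild type lacks. That is only grounds for suspicion in V. fischeri, but it would raise the mutant's total and conceal a real defect.

The next step is to calibrate on a strain lacking essential matrix synthesis genes, grown with and without phage for the whole run. The regulatory mutant cannot substitute, as it may retain some matrix. If the infected null forms aggregates larger than true colonies, set a maximum object area between the two and reanalyse every well. The null should then score near zero. If the sizes overlap, measure a matrix label instead.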